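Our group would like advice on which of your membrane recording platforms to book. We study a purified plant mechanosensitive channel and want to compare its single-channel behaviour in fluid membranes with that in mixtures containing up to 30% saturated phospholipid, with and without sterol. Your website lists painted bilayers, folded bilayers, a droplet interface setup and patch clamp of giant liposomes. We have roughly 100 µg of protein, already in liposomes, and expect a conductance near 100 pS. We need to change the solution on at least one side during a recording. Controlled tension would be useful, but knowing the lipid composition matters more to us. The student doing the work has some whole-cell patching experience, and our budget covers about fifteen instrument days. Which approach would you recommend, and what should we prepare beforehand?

We recommend patch clamp of giant liposomes. It avoids hydrocarbon solvent, which makes saturated lipid and sterol content uncertain in painted and droplet bilayers. It also uses little protein, allows bath exchange with excised patches, and provides the tension your channel may need to open at all.

Before your visit:

1. Choose four mixtures, such as DOPC with and without 30% DPPC, each with and without 20% sterol. Include your existing liposome lipid in the calculation.

2. Practise making giant liposomes by dehydration and rehydration, using sucrose to protect the protein. Start near 1:1000 protein to lipid by weight, with about 5 µg per preparation, and reserve half your stock.

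3. Mix the lipids above their melting temperatures before adding protein. Check dye-labelled vesicles for domains at recording temperature, since a patch may sample only one phase.

4. Prepare protein-free controls and a buffer such as 200 mM KCl, 10 mM HEPES and 20 to 40 mM magnesium chloride to encourage blisters.

Book three days for training, ten for comparisons and two in reserve. With 3 to 5 MΩ pipettes, expect about 5 pA at 50 mV. Comparing activation tensions requires imaging patch curvature as well as measuring pressure.

If seals remain poor, folded bilayers are the best fallback, provided the channel opens without applied tension.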